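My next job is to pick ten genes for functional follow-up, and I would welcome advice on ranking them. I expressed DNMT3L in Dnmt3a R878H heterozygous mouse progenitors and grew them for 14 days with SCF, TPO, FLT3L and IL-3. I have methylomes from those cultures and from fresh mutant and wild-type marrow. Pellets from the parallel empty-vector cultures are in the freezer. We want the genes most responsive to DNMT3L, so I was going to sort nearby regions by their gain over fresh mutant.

Sequence the frozen pellets before you choose any genes. Despite the dominant-negative allele, your cells have some working DNMT3A, and they recover methylation in culture alone, most likely because its expression remains high. Your ranking adds that recovery to the DNMT3L effect, so the top genes could include ones that would have recovered anyway.

1. Keep the regions identified from fresh mutant (M) versus fresh wild type (W).
2. For each region, measure the day-14 empty-vector level, C. The fraction corrected by culture is (C − M)/(W − M).
3. Test treated against C across biological replicates, and rank the well-supported regions by that difference.
4. Also report (treated − C)/(W − C), omitting this ratio where C is so near W that it becomes unstable.

Expect smaller effects than your current sort suggests, and add replicates if the leading regions cannot be separated from noise. The background recovery has been characterised only sparsely, so let your own controls determine it for each region. Subtracting one assumed value everywhere would leave the order unchanged.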